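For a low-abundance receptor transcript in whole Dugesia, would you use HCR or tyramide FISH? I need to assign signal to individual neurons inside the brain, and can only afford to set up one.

I'd set up tyramide FISH. Detecting the transcript at all is your biggest risk, and enzymatic amplification usually gives more signal over planarian autofluorescence. It is also well established for identifying individual neurons. The deposit spreads slightly, but a short development and confocal imaging normally keep neighboring cell bodies distinguishable.

Start from the King and Newmark 2013 protocol, expecting to adjust mucus removal and digestion because it was developed for Schmidtea. Use 3 to 5 mm animals starved for a week. Remove mucus with 5% N-acetylcysteine for 5 to 10 minutes, fix in 4% formaldehyde for 20 to 30 minutes, and dehydrate into methanol. Rehydrate and bleach under bright light for about two hours in 1.2% peroxide, 5% formamide and 0.5× SSC. Digest with 2 µg/mL proteinase K for about ten minutes and postfix.

Hybridize a roughly 1 kb DIG riboprobe for at least 16 hours at 56°C. After stringent washes, block in 5% horse serum with 0.5% Roche Western Blocking Reagent, and incubate overnight in peroxidase-conjugated anti-DIG at about 1:2,000. Wash thoroughly and develop with a red or far-red tyramide, comparing 10 and 30 minutes. If the signal is weak, add a second, nonoverlapping probe before developing for longer.

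For cell assignment, use DAPI and a second probe for a neuronal marker such as pc2. Develop the receptor first, then inactivate the peroxidase with 100 mM sodium azide for 45 minutes and wash well, because leftover activity produces false coexpression. Include a sense control and one lacking the second antibody. Mount in 80% glycerol, image with a matched 40× or 63× lens in steps of about 0.5 µm, and score signal around nuclei in individual planes, since projections merge neighbors.

HCR would be the better purchase if you need to compare expression levels or see three or more genes together. In that case, order 30 or more probe pairs if the transcript allows, and use far-red hairpins. For brighter HCR signal, replace digestion with DEEP-Clear S1 (THEED, Triton X-100 and urea) for 30 minutes at 37°C after bleaching, and wash probes out at room temperature. Both help in Schmidtea but need checking in Dugesia, so compare S1 with digested and untreated worms. Cooler washes are less stringent, so confirm specificity with a biological negative, such as receptor RNAi animals.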